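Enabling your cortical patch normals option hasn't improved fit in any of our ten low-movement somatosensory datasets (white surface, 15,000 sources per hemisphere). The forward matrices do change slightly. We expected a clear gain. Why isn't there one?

Little or no gain is what I'd expect. At 15,000 sources per hemisphere, each patch is only about 2 to 3 mm across, so averaging turns white surface normals by roughly 10°, below the 15° or so that good MEG resolves. The slightly changed forward matrices suggest the option is working.

1. To confirm, compare the angles between the two sets of normals, then repeat at about 4,000 sources per hemisphere, where averaging may matter more.
2. To improve fit, try link vectors, which join corresponding white and pial vertices. They turn orientations by roughly 25° and may follow cortical columns better. Keep the same vertices on both surfaces, point each white source at its pial partner, and recompute the forward matrices. The gain needs good SNR, so check it by comparing model evidence.
3. To detect a localisation benefit, compare split-half reproducibility of the early S1 response.
4. If fit remains poor, check coregistration and noise whitening, then try a loose constraint of 0.2.

If the residuals already resemble baseline noise, there's nothing left to gain. Leaving patch normals on is fine.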